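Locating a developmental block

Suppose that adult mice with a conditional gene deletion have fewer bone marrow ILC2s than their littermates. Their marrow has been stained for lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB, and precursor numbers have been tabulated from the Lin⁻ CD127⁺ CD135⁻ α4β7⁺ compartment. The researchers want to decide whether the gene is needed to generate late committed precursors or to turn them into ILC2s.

Every precursor in the table had to pass an α4β7⁺ gate. Developing cells turn down α4β7 as they turn on IL17RB, so most late precursors lie outside that compartment. Cells could accumulate just before ST2 expression without appearing in the table, and the block would then be assigned to the wrong step.

Return to the original files and remove the α4β7 requirement. Within live Lin⁻ CD127⁺ CD135⁻ singlets, select ST2⁻ IL18Rα⁺ cells. IL18Rα is retained throughout commitment, and its loss follows the arrival of ST2. Divide these cells into PD-1⁺ IL17RB⁻ uncommitted progenitors, double-positive early precursors and PD-1⁻ IL17RB⁺ late precursors. Count ST2⁺ ILC2s separately, and compare absolute numbers per femur between genotypes.

An enlarged late pool with few ILC2s suggests impaired final maturation. A depleted late pool with earlier stages preserved suggests a failure to form or maintain it. The proposed stage order has limited support, and a deletion may alter the markers themselves, so test either interpretation by culturing sorted precursors from both genotypes.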